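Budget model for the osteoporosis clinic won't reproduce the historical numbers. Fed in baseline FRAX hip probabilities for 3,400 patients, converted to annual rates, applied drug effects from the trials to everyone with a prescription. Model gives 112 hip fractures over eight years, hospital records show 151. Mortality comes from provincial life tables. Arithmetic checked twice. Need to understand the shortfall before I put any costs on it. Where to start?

Start by rerunning with drug effects switched off, since overstated benefit is my best bet. If that reaches about 151, treatment assumptions could explain the gap.

1. A prescription isn't trial adherence, and around half of patients stop oral bisphosphonates within a year or two. Apply benefit according to dispensing records, with onset lag and waning.
2. Deaths may be counted twice, because FRAX already allows for mortality. With treatment off, the model's ten-year first hip fractures should equal the summed FRAX probabilities. If lower, refit the hazards until they match.
3. Hospital counts may include transfers, readmissions and second fractures. Count first fractures per person.

If untreated patients still exceed predictions, suspect falls, frailty and fracture count, which FRAX misses. For Canadian FRAX with BMD, try a rough 1.7 times hip probability in patients with multiple fragility fractures, all over two years before scanning. Calibrate baseline risk to your untreated patients and vary the multipliers when costing.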